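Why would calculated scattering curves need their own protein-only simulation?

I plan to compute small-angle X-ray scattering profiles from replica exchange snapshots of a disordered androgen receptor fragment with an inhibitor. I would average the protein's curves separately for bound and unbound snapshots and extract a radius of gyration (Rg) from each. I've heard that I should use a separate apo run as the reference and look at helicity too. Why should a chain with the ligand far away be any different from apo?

At equilibrium it shouldn't be. In these simulations it is: unbound frames of this fragment are about 1 Å more expanded than a separate apo run, enough to produce all the apparent compaction. Your curves are calculated from those coordinates, so they inherit the offset.

The cause is unsettled. Ligands may favor compact chains, with binding timescales leaving the unbound set enriched in extended ones. Alternatively, slow sampling may displace the runs from each other, making a single apo run unreliable as well. An apo comparison exposes the mismatch in either case.

Helicity matters because Rg reports only overall size. Bound frames can hold about 20 percentage points more compact helical structure, depending on the ligand, while mean size stays put.

Run apo with the same protocol and similar length, and compare all three Rg values with blocking errors. Expect unbound to exceed apo. If it does so beyond error, report both and try longer runs or independent repeats before claiming a size change. Use the apo curve as your reference, and accompany it with bound and apo free energy maps of Rg against helicity, comparing their compact helical populations.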